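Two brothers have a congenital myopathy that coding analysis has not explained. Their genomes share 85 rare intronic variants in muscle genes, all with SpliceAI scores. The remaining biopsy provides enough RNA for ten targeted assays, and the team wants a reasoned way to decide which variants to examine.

Splicing requires recognition of a branchpoint and then, usually, the first suitable acceptor dinucleotide downstream. SpliceAI captures branchpoints incompletely, so real disruption can score zero, below any positive threshold. Selection must therefore also use location.

The first requirement implies keeping variants that overlap mapped branchpoints, experimental or predicted, or their two upstream bases. Since alternative sites can compensate, sole branchpoints take priority.

The second implies flagging any acceptor dinucleotide created between branchpoint and natural acceptor.

Sorting by SpliceAI would restore the original bias, so each class needs its own ranking and reserved assays.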